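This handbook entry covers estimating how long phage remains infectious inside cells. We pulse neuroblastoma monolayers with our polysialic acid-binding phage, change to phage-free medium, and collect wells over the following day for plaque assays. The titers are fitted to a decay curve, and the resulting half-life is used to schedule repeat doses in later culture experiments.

Clear the cell surface with soluble polysialic acid before starting the clock, and fit only background-corrected titers. Otherwise the half-life mixes intracellular loss with detachment and late entry.

1. After the pulse, rinse twice with medium and apply three fresh changes of 1 mg/mL polysialic acid in medium, each for five minutes at 37 °C. This frees bound phage gently, whereas acid can damage cells without removing it all and proteases leave survivors.
2. Rinse five times with PBS and add fresh medium, so that released phage cannot rebind. Call this time zero, because uptake can continue during competition.
3. At every time point, harvest and wash paired wells, lysing only one. The intact partner measures residual external phage.
4. Subtract the unlysed titer from the lysed titer. Repeat with stronger competition unless the correction is small, since large corrections are unreliable.
5. Plot the natural logarithm of the difference against time. If it is linear with slope −k, the half-life of infectivity is 0.693/k.
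6. Check each new line for complete stripping after loading at 4 °C, because the method has been validated only narrowly.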